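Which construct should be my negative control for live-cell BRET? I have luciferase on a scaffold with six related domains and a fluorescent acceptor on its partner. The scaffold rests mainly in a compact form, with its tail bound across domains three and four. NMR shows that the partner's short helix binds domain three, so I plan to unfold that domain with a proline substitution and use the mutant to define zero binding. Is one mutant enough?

The binding signal in BRET comes from every accessible site on the scaffold. Below saturation, binding roughly follows the sum of accessible fraction divided by dissociation constant over those sites. Your proline removes one site, but it may also release the tail and uncover related domains. Your intended zero could then bind more than wild-type, which may itself be largely masked. A point mutation is no safer here than a deletion.

Put the negative control on the partner instead. Replace the helix's most buried hydrophobic residues with alanine, which should disable binding at every domain that recognises it. Measure both scaffolds against both partners in at least three experiments, at matched acceptor-to-donor ratios.

If the proline mutant gains signal, check that the alanine partner abolishes the gain, and test the other domains as short fragments. Binding there indicates extra sites without contradicting your NMR. BRET also depends on distance and orientation, so confirm by pulldown. Opening remains a guess until you test an independent activating mutation with and without the proline.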